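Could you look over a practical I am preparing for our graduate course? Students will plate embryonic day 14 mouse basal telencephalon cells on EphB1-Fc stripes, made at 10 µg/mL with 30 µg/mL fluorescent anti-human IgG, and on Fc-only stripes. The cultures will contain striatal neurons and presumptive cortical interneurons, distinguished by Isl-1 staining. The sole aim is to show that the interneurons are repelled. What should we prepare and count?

Your coating suits that aim. A single concentration misleads when an evenly spread population is declared unresponsive. Striatal neurons invite that mistake, because they show no preference on your mix but collect on stripes made with 50 µg/mL EphB1-Fc and 80 µg/mL antibody. Your students, however, are asking only about the interneurons, which avoid the stripes at both strengths. A second coating would not change their answer.

Match the Fc-only control to the EphB1-Fc in molarity and antibody. Coat for 30 minutes at 37°C, overlay laminin and poly-L-lysine, plate 750 cells/mm², and fix after two days.

Have the students count Isl-1-negative cells by themselves, since including striatal neurons would dilute the avoidance. They should divide the fraction of those cells lying on stripes by the fraction of the field that the stripes cover. A value near one means no preference, and repulsion shows as a value below one on EphB1-Fc while the control stays even.

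Keep the written conclusion to the interneurons, and go ahead with the standard coating alone.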